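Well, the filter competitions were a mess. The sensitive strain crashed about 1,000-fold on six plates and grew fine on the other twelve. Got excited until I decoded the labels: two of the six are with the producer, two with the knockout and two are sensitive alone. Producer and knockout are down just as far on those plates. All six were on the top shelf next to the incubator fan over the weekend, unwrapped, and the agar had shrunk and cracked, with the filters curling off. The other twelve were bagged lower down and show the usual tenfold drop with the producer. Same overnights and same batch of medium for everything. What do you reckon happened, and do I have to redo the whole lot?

Those six plates dried out, and no, you don't need to redo the whole lot. A weekend unwrapped beside the fan explains the cracked agar, and once the filters lifted, the cells lost their supply of water and nutrients. The sensitive strain crashed on its own, and the producer and knockout fell just as far, so the bacteriocin can't account for it. The shared overnights and medium worked fine in the bagged plates.

Exclude all six together, recording the physical damage as the reason, and keep their counts in your notes. I wouldn't try to rescue ratios from them, since they mostly reflect survival of drying. Analyse the other twelve as normal. If you started with six plates per treatment, you still have four each of producer mixture, knockout mixture and sensitive alone, and they show your usual tenfold effect. That's a usable result. Compare log counts of the sensitive strain with producer against those with knockout, using sensitive alone as the baseline.

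Because everything came from the same overnights, those plates are technical replicates within one biological replicate, which would have been equally true of all eighteen. You've only lost a little precision. If you already have three or so independent runs including this one, carry on. Otherwise, do the remaining runs from fresh colonies on different days, as you would have needed to anyway.

Next time, bag every plate or use a loosely closed box with a damp paper towel, on the lower shelf away from the fan. Pour about 25 ml per 90 mm plate for weekend incubations, and check that each filter lies flat with no air trapped beneath it. Keep spreading the treatments across positions and coding the labels, because that's what stopped you mistaking this for spectacular killing. If you have to use the top shelf, leave a thermometer in a beaker of water there first, in case it also runs warm.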